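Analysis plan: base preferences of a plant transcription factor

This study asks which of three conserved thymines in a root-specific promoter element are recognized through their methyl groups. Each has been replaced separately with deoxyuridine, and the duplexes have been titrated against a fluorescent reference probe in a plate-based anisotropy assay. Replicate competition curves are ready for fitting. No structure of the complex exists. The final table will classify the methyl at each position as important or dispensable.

Before classifying any methyl as dispensable, we will compare C:G with 5-methyl-C:G at its position, judging RT ln[Kd(C)/Kd(5-methyl-C)] against replicate error. Limited evidence suggests that uracil complexes can rearrange and compensate, which would leave the competition curves unchanged.

We will also obtain free and protein-saturated DNase I footprints of the thymine, uracil and methylcytosine duplexes. Rescue by methylation with normal cleavage will count as support for recognition, whatever uracil shows. "Probably dispensable" will require two null comparisons, retained specificity and matching footprints. Positions where neither cytosine duplex binds specifically will remain unresolved.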